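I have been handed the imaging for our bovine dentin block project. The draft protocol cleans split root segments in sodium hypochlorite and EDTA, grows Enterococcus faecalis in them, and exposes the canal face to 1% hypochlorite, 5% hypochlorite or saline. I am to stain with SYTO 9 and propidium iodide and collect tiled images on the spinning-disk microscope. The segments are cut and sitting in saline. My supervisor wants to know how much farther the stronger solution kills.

Ordinarily I would plot red/(red + green) against distance from the canal face, but that treats all red as dead bacteria. Hypochlorite degrades collagen, EDTA worsens the erosion, and the damaged dentin can stain red with no bacteria present, probably by trapping dye. This glow fades inward just as killing would. The 5% solution could win simply by doing more damage. Saline blocks cannot correct for that, and thiosulfate will not repair it.

My plan is as follows.

1. I will strike hypochlorite from the cleaning step before anyone starts. Saline, sonically activated 17% EDTA and an ultrapure water rinse will replace it, with a pilot to find the briefest exposure that opens the tubules.
2. Hypochlorite remains as a treatment, so each concentration needs its own bacteria-free blocks, processed identically and imaged at the same settings, depths and root levels. These matter most, because evidence for the effect is thin and there is no correction factor. I also need untreated blocks with and without bacteria.
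3. At high magnification I will accept cells inside tubules and reject rings or haze. Bacteria-free blocks should score almost no killing. If I cannot separate the signals, I will call the images confounded and use culture.
4. On coronal, middle and apical cross-sections, I will measure the dead zone, excluding canal space, and the green colonized zone in infected controls. Depth alone varies with direction because of sclerosis.
5. I will lay a 16-sector grid around the canal center and record the fraction of evaluable sectors with green survivors where the solution reached.
6. I will model treatment, level and sclerosis grade with a random intercept for tooth, logging skewed areas and treating sector counts as beta-binomial.

My supervisor will get area and survivors together, both marked exploratory.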